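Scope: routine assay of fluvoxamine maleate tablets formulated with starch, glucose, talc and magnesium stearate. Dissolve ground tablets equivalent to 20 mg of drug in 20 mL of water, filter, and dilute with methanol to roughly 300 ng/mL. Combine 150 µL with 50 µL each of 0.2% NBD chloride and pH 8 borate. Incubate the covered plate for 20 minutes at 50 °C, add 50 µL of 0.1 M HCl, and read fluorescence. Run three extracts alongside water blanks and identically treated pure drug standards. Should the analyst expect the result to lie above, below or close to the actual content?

NBD chloride reacts with the primary amine of fluvoxamine in mildly alkaline solution to give a fluorescent adduct. The acid stops the reaction and suppresses fluorescence from hydrolysed reagent. At roughly 10 mM before mixing, the reagent is in vast excess over the drug, which is below 1 µM, so the signal is proportional to drug concentration.

To distort the reading, an excipient would have to form a fluorescent product, consume the reagent or quench the adduct. None of these four contains an amine. Talc, magnesium stearate and most of the starch are removed on the filter. Glucose dissolves, but the extract is diluted about 3,300-fold, so even 100 mg in the sampled powder would leave only about 1.5 µg/mL, far too little to deplete the reagent or affect fluorescence. The drug itself dissolves adequately at 1 mg/mL, and the identically treated standards account for reaction yield and solvent effects.

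The result should lie close to the actual content, within ordinary pipetting and plate-reading error of roughly a few percent.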